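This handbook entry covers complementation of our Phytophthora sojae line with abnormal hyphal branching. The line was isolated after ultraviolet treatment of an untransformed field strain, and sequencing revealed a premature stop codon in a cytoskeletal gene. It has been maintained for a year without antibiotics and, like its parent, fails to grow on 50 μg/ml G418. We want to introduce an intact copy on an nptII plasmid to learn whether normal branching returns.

Use standard G418 selection directly on the current stock. Special recipient screening is needed for lines that already contain nptII, because an incompletely silenced copy can produce many false positives. This line arose by irradiation and has never been transformed, so its sensitivity can be taken at face value.

1. Prepare protoplasts from young mycelium. Extra passages and nptII transcript tests are unnecessary because there is no resident marker to silence.
2. Introduce the complementing plasmid, and give a separate portion empty vector, which reveals any effect of transformation itself on branching.
3. Plate a portion without DNA on both plain and selective medium. These routine controls check viability and drug activity.
4. Select on 50 μg/ml G418, since this concentration stops the recipient from growing.
5. Isolate single zoospores and confirm the construct by PCR, because initial colonies can contain a mixture of nuclei.
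6. Check expression of the introduced copy in hyphae against wild type before scoring branching, since a transgene can be present without being expressed.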